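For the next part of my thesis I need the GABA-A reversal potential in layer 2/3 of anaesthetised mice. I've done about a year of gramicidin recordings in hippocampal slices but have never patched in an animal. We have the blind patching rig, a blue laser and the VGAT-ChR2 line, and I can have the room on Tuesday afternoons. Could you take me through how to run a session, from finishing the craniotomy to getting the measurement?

Use your slice perforation method with a much shorter wait, evoke inhibition with light, and measure the reversal in voltage clamp. Spend the first couple of Tuesdays learning ordinary blind whole-cell, then expect zero to two perforated cells per mouse.

- Keep the mouse at 37 °C, with breathing and anaesthetic depth steady. Open the dura, keep the surface wet, and add 1.5% agarose if it pulsates. Position the ground and a 200 µm fibre, shielding the silver wires from light.
- Just before recording, vortex and sonicate gramicidin at 80 µg/mL into HEPES-buffered, high-KCl internal warmed to 37 °C, remaking it every two hours. Use 4–7 MΩ pipettes, filling the very tip with plain internal only if sealing is difficult, as this can slow perforation.
- Enter at about 200 mbar, descend quickly to 150 µm, and drop to 20–30 mbar. Advance in 2 µm steps, down to about 350 µm.
- When resistance rises by 20–50% and pulses with the heartbeat, release the pressure, suck gently and move to −70 mV. Use a new pipette for every attempt.
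- Aim for stable access below 100 MΩ within 10 minutes of sealing, and otherwise move on. Good patches open quickly with this mix, and waiting on slow ones as you would in slices can consume the afternoon. The cutoff is a rule of thumb, so log access every minute. If most patches miss it, remake the mix, and if good ones only just make it, follow a few for longer.
- Note the resting potential, then step from about −100 to −50 mV, interleaving trials with and without a 10 ms flash of a few milliwatts. Allow 15 seconds between flashes and collect about five repeats.

Measure early in the response to limit GABA-B contamination. Correct each voltage offline for series resistance using the total current, since 200 pA across 80 MΩ is a 16 mV error. Then plot the light and baseline current-voltage curves and take their crossing point, typically around −70 to −85 mV.

A steep fall in access over a few minutes is normal. Reject cells whose reversal jumps towards 0 mV, indicating rupture, and those with an immediate photocurrent, which are interneurons expressing ChR2. If the clamp is poor, find the reversal in bridge-balanced current clamp instead. Keep the anaesthetic and time of day consistent, because both can affect the result.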